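To learn how much acid gut bacteria make from a food, microbiologists ferment a digest of it and subtract the acid in a water control. Yet the digest can bring acids of its own, which for unknown reasons survive dialysis. The control has none of these, so the bacteria get undeserved credit.

Cell biologists gauge the trimming of broken yeast DNA by staining a protein that binds the exposed strands. That protein also gathers in unexplained clumps, even where trimming is impossible, so whole-nucleus brightness should read high. In both cases, a quantity with several origins is reported under the name of one.

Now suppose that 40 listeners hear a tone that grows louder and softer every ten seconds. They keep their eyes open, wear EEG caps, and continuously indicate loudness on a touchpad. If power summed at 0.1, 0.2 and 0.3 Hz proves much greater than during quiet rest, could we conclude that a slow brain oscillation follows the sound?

Once again, the test differs from its blank in more than one respect, and subtraction leaves all the differences in the answer. Rest is the water control, and rating is the acid that came with the food. Brief responses to each rise in loudness resemble the clumps: real signal, but of another kind than the one claimed. Both could make an absent oscillation look convincing, so the conclusion would be premature.

The two intruders need different treatments. Repeated brief responses must be filtered out of the waveform, in the same way for every condition, before the spectrum is calculated. Rating, on the modest evidence available, adds to the harmonics at 0.2 and 0.3 Hz while largely sparing 0.1 Hz. Measure that fundamental alone, unless the harmonics also appear when people hear the same tone without rating it. Then ask whether it stands above adjacent frequencies and keeps a consistent phase across trials. With slow sound it may not, and the finding is then no reliable response.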